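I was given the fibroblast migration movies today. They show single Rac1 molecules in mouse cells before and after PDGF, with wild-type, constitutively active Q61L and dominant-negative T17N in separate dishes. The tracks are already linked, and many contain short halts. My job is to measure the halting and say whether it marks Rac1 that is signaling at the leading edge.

I should first ask what each construct binds. Q61L favors effectors, while T17N holds exchange factors, and either kind of partner could halt it. With KRAS after EGF, the activator SOS1 is trapped around twice as much as BRAF, which probably lets inactive S17N outrank both oncogenic and wild-type protein. So I cannot assume that T17N will be lowest.

I will list the likely partners, starting with Tiam1, Vav2 and PAK, and track them at the same times after PDGF. Weighting each free or bound state's trapped fraction by its occupancy, then summing, will give me a rough prediction. Starved wild-type will be my baseline.

For every construct I need halted time over tracked time, event frequency and a zone-size distribution to compare with the partners. I also need a Rac1-GTP pull-down and two-color imaging with an inert membrane control. Frequent halts beside an exchange factor, with little GTP loading, would suggest unproductive binding.

Even the KRAS findings are mixed across labs, and Rac1 may differ. I will deplete the candidate exchange factor to check.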